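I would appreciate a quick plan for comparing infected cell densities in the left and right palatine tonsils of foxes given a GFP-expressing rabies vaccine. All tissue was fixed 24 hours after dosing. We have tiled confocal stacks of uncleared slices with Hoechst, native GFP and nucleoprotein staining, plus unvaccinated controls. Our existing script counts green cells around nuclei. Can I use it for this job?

Yes, your script suits these samples. GFP counts become misleading in fox tonsils from day 2, when nucleoprotein has accumulated and some strongly stained cells have no visible reporter. Your tissue was all fixed on day 1, when the two markers coincide, and your comparison involves no later time.

Set the green threshold from the unvaccinated tonsils and hold it constant for both sides. Sample slices systematically, keeping comparable amounts of surface epithelium, because the scattered foci there make uneven sampling your main concern. Run the script, making sure that a cell spanning several optical planes is counted once. Divide each tonsil's count by its entire surveyed volume, including tiles with no foci, and compare left with right within each fox. The animal is your unit of replication.

The day 1 agreement rests on few animals, so glance at the nucleoprotein overlay during your normal check of the segmentation. It will also help you spot autofluorescent objects. Then report the result as infected cell density at 24 hours, measured by GFP.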